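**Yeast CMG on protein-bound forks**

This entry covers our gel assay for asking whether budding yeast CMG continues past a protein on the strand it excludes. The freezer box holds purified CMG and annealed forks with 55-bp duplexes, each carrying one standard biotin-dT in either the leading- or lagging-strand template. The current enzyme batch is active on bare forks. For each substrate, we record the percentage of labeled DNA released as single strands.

Always load CMG before attaching the roadblock. Premixing the roadblock with a short fork can lose about half the signal, apparently because less helicase loads.

1. Label the biotinylated strand, since true bypass releases it with the protein attached.
2. Use traptavidin, which releases biotin about ten times more slowly than streptavidin. Spontaneous streptavidin loss resembles eviction by CMG.
3. Challenge the protein-bound duplex with free biotin for 10 minutes at 30°C without CMG. Single strands hold even streptavidin and would falsely reassure you. If loss is substantial, switch to a PEG4 spacer.
4. Incubate 5 nM **bare** fork, 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C, so that loading is unobstructed.
5. Add excess traptavidin. Begin with 5–10 minutes and establish saturation by a pilot gel shift, because unoccupied forks unwind freely.
6. Add 2.5 mM ATP with excess biotin, which prevents rebinding. Incubate for 10 minutes at 30°C.
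7. Quench with 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, which stops DNA sticking in the wells. Run a native gel without heating to preserve the complexes.
8. Include roadblock-first and roadblock-free reactions. Inhibition confined to the roadblock-first order points indirectly to loading. Include the leading-strand roadblock too, which should inhibit strongly.
9. Compare shifted fractions with and without free biotin. Agreement shows that binding preceded unwinding.
10. Look for pauses with a single-turnover time course, adding single-stranded competitor with ATP, since endpoints hide delays. If one appears, compare duplex melting with and without protein, because stabilization can imitate a steric block.

For long time courses, prefer covalent attachment. A pre-attached adduct prevents the order comparison, so give it a long linker and keep it away from the junction.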